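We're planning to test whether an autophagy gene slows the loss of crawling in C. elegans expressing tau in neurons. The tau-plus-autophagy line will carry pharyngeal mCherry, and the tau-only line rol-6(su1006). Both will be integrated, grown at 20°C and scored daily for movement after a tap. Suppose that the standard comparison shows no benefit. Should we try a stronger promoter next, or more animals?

Best answer: Notice that your lines are recognised by different means, one of which alters the very behaviour you're scoring. An unshared marker adds an unknown quantity to the gap between groups, and can erase a real difference as easily as create one. More animals would just measure the mixture more precisely. If your Roller control happens to be scored as mobile for longer, you could abandon a gene that works.

That sounds backwards, but it has a precedent. In inducible muscle β-amyloid assays, Rollers paralyze later than strains with the same construct marked by intestinal GFP. The marker can imitate protection in a test strain or conceal it in a control. Its cause is unknown, so for neuronal tau, a tap response and mCherry, this is only a suspicion. Your bias could go either way or be absent.

Before changing promoters, borrow the rule from that assay and compare only lines that share a marker. Make a tau-only reference with pharyngeal mCherry in the same background, and check that tau levels are comparable. Score it alongside the autophagy line, with three populations totaling over 100 worms each, at least three times. If possible, build an independent pair in which both lines are Rollers. A true benefit should point the same way within both pairs, even if their absolute times differ.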